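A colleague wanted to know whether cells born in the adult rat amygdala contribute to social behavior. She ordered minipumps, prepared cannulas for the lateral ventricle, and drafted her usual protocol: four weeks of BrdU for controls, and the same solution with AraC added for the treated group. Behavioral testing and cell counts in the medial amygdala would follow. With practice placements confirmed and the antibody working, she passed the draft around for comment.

The protocol suits nuclei bordering the ventricles, but her target lies well to the side. In rats, ventricular BrdU and AraC appear neither to label nor to reduce new medial amygdala cells, even over four weeks, probably because they are cleared before traveling far. She risks blank control sections and a treatment that misses the cells of interest. The evidence is only qualitative, so she should test reach herself.

I recommend two changes. First, remove BrdU from the pumps and inject both groups intraperitoneally each day of treatment. The customary range is 50–200 mg/kg, and she should use the lowest dose that labels reliably without impairing growth.

Second, since better labeling does nothing to extend AraC's reach, compare AraC with vehicle before any behavioral work. Count the medial amygdala and a periventricular nucleus, calculating knockdown in each as 1 − (mean AraC count ÷ mean vehicle count). If both fall, she can proceed. If neither falls, she should check delivery and dose. If only periventricular counts fall, she needs a validated local infusion or another target.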